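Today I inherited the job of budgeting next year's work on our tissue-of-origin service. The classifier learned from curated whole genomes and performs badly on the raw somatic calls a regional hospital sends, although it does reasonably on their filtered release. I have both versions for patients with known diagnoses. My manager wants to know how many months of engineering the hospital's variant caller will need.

I shouldn't cost a general overhaul yet. One context-specific false substitution could explain something like four-fifths of this gap, which would change our priorities entirely. I'll compare failed, passing and training trinucleotide spectra by tumour type, then check the commonly inflated classes for single-base repeats. With the model frozen, I'll drop each suspect's failed calls separately and divide the accuracy gained by the gain from full filtering. Evidence for that fraction is narrow, so I'll confirm ours on held-out patients before quoting months. The live service will still need full filtering.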